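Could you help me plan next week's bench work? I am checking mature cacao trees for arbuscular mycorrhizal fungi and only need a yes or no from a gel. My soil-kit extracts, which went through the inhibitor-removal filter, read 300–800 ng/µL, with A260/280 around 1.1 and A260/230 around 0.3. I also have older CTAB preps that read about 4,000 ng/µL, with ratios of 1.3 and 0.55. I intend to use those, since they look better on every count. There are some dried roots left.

Start with the kit extracts, and let a trial PCR decide. Your ratios reflect compounds that absorb ultraviolet light, which do not necessarily inhibit Taq once diluted. Filtered extracts like yours can amplify well, while CTAB preps with slightly better numbers can give nothing. The evidence for this is limited and comes from coffee, so check a few cacao extracts before running them all.

1. Keep the kit eluates, even if their genomic DNA looks diffuse on a gel. For any new samples, grind about 250 mg of fine roots in liquid nitrogen and use the same kit, adding buffer if the powder soaks it up.
2. Divide each reading by 20 to get its dilution factor. Your range calls for 15–40-fold dilutions. The readings probably overstate the DNA, but this short, multicopy target needs very little.
3. Put 2 µL into a 25 µL Taq reaction with 1 µM each of AMV4.5NF and AMDGR. Include a no-template control.
4. Run 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.
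5. Accept any extract giving a distinct band near 300 bp while the control stays blank. Faint, much smaller products are probably primer dimers. Sequence a band to confirm its identity.
6. For failures, try both more and less template, and spike a reaction with DNA that amplifies on its own. A suppressed spike indicates inhibition, while a successful one points to insufficient target.

Your CTAB readings imply a 200-fold dilution, so a failure there could have either cause. Do not count on PVP alone to rescue them.

Predigestion with proteinase K and β-mercaptoethanol improves the kit's ratios, but takes extraction from 60–90 minutes to 2–3 hours without a demonstrated gain in detection. Save it for work where purity matters. A band here does not validate these extracts for quantitative PCR or community sequencing.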